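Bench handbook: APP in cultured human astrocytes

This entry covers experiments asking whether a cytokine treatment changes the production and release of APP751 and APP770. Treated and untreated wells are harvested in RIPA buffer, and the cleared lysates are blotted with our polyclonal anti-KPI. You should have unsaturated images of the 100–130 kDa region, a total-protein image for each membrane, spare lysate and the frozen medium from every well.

1. Compare anti-KPI with cleavage-specific sAPPα and sAPPβ signals, running medium alongside lysate. Cortex can show a band near 100 kDa that both miss, possibly immature APP or APLP2, and cultures need their own check.
2. Quantify only the KPI band aligning with their upper signals. Adding an unidentified lower band could distort the treatment effect.
3. Label the normalised value "pooled APP-KPI", because full-length APP can migrate there too.
4. Assess release by probing the medium with the cleavage-specific antibodies, since anti-KPI alone cannot establish secretion.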